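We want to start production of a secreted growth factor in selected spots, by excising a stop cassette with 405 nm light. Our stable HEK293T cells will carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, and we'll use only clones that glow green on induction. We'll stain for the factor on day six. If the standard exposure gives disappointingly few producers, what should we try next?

Transgene silencing would be the common suspect, but green clones are evidently making the fusion.

Notice instead that your enzyme has to be detached on both sides. Where two incomplete reactions must coincide in one molecule, the finished product can be scarce even though each reaction is proceeding.

Cre that loses just one ERT2 is still anchored by the other. This may explain why the flanked fusion can photoconvert yet leave its target unrecombined, though a truncated Cre is an alternative explanation. You could lose weeks increasing the light, or wrongly decide that the cells can't make your factor.

First confirm that constitutive Cre turns production on. If it does, replace the switch with full-length Cre, unobstructed at its N-terminus, then one PhoCl, then two ERT2 domains joined by a short flexible linker. That arrangement releases Cre with a single break. Resist raising doxycycline to boost the yield, since dark recombination rises too and would put producers outside your spots. Titrate from 2-10 nM for 24 hours, wash, illuminate promptly, and compare with unilluminated, induced cultures on day six.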